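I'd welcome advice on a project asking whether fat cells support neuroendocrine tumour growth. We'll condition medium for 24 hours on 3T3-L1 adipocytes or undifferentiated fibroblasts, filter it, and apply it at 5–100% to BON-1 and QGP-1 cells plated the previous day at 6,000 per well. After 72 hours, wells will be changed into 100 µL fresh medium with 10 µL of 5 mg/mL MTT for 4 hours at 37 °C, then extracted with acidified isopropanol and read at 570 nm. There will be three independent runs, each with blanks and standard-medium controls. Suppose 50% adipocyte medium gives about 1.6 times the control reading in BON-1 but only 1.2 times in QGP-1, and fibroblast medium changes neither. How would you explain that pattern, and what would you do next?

The fibroblast result makes a general effect of conditioning unlikely, and nutrient depletion would tend to lower the readings. Could something in adipocyte medium reduce MTT directly? It would have to be present during the assay, and you change into fresh medium first. The remaining traces could hardly add 60%, so the extra signal comes from the tumour cells.

Adipocytes release fatty acids, adipokines and growth factors that can support proliferation or survival. The two lines may differ in receptors, lipid use or how much they already stimulate themselves. Growth rate could also contribute, since the same proportional acceleration produces a smaller difference over 72 hours in a slower line.

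MTT reflects both cell number and metabolic activity, so cell counts with EdU labelling and a death marker are the natural way to establish what has increased. When preparing the medium, wash out the insulin-containing differentiation or maintenance medium and condition both cell types in the same base. Use your dilution series to choose a dose below the plateau, and the spread across runs to judge the modest QGP-1 effect.

The best explanation is that adipocytes release soluble factors that support these cells, with BON-1 the more responsive. Next, measure proliferation at 50% medium, then compare heat-treated, lipid-depleted and size-fractionated medium on BON-1 to identify which class of factor to block.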